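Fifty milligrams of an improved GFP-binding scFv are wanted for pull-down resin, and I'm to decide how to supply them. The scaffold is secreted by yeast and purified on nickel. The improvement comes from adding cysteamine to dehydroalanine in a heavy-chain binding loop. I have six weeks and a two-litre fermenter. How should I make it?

Scaling up invites a change of route, since the installed group looks so much like lysine. Yet when a process makes several changes at once, copying the intended one may leave the useful one behind. Here the process also gives both D and L residues, and perhaps a rearranged loop. Yeast would give me plain L-lysine, so I might fill the fermenter with an ordinary binder, or worse.

Encoded lysine can lose such a gain in an anti-amyloid antibody, for reasons still unproven. I can only suspect the same of this scFv, but I'll treat the improvement as belonging to the adduct for now.

So I'll budget for expressing and modifying the cysteine precursor, set reaction times by LC-MS, and retest binding after scale-up. Meanwhile, a small titration will compare parent, adduct, lysine mutant and lysine mutant put through the chemistry. The mutant gets the fermenter only if, untreated, it matches the adduct's binding curve and kinetics.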